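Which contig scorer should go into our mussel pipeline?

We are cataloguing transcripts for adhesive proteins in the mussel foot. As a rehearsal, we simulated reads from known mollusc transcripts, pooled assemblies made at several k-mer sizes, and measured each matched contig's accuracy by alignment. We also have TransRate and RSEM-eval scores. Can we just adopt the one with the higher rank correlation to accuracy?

Not yet. Pooling creates redundant contigs, and accurate ones can lose their reads to longer versions and receive bottom scores. That pile-up alone can determine which tool wins.

Identify contigs at TransRate's minimum or with RSEM-eval scores at or below zero, checking that the accurate ones are nested and almost without reads. Compute both Spearman correlations on every matched contig, then repeat after excluding those identified by either tool. Always show the two results together, because the exclusion relies on the scores being judged. Claim a winner only when it leads in both.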